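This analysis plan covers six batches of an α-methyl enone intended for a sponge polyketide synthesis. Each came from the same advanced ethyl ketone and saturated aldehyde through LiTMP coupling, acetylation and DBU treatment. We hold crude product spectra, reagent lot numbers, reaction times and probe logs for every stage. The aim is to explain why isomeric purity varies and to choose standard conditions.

The primary variable will be peak temperature during enolization. Examining only DBU conditions would wrongly assume that elimination erases the enolate's history. We will plot the Z fraction from crude β-vinyl integrals against that peak, expecting about one quarter Z above −30 °C and very little at −50 °C. Recooled batches will still count as warm.

Because the temperature dependence is poorly mapped, we will verify it with small paired reactions taken through identical eliminations. Our provisional standard is −78 °C for 30 minutes, −50 °C for 20 minutes, and aldehyde addition at −78 °C.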